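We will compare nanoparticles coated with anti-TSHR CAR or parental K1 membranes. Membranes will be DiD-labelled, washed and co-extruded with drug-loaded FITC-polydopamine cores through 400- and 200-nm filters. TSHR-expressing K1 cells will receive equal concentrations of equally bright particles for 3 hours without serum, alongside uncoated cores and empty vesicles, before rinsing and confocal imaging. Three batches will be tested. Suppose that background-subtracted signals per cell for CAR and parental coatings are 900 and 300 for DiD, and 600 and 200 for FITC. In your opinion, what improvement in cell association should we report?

Your DiD signal could include dye that reached cells without a particle, since it can travel in aggregates or core-free vesicles, or transfer between membranes. To create this difference, though, that route would have to add 600 units selectively to the CAR group despite matched washing and brightness. It also would not triple FITC, which is on the core. The DiD-to-FITC ratio is 1.5 with both coatings, as expected if shell and core arrive together.

Polydopamine quenches fluorescence, and acidic endosomes dim FITC, but the cores and drug are shared, starting brightness is matched, and the largely pH-insensitive DiD gives the same ratio. Serum-free medium can encourage sticking and settling, but both coatings pass through the same filters and receive the same incubation and rinses. Shared nonspecific sticking would tend to shrink the ratio, and your bare cores and empty vesicles will help put it in context.

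I would report about threefold greater cell association with the CAR coating than with the parental coating, a 200% increase by both labels, after 3 hours without serum. Association is the right word, because these signals include both surface-bound and internalised particles.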